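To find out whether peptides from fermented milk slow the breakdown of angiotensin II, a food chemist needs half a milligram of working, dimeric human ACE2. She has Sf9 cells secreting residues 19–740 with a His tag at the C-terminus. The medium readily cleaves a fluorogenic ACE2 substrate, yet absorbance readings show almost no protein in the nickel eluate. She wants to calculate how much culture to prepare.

Begin with what the eluate measures:

Recovered protein ≈ secreted protein × fraction still tagged × column recovery.

Simply multiplying the culture volume leaves the middle term small. ACE2 uses zinc to remove C-terminal residues, and its own tag can serve as a substrate. A strong anti-ACE2 blot beside a weak anti-His blot of the medium would support this explanation.

Because trimming proceeds throughout culture, protection must start before harvest. There are two ways to provide it.

The first is to obstruct the pocket with T371W. This gives around 10 mg/L and is preferable whenever catalysis is dispensable, but it leaves too little activity for her inhibition assay.

The second is to withhold zinc, which is reversible. She should therefore keep the wild type, add 1 mM EDTA at infection and purify on EDTA-resistant nickel resin. Diluting out the chelator and assaying with 10 µM zinc chloride restores activity.

That route yields 1 mg/L at best, so 0.5 mg requires at least half a liter. Other linkers or harvest times may change recovery, so she should size the batch from a pilot.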